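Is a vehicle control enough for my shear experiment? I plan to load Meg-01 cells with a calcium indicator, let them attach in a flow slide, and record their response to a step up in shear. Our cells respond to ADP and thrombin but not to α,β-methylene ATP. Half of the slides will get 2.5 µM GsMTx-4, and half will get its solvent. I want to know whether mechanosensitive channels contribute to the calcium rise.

Yes, vehicle is enough for these cells.

Extra controls become necessary with this peptide when the ATP-gated channel P2X1 could be contributing to the readout. GsMTx-4 lowers P2X1 calcium responses by around 40% in washed human platelets, and P2X1 supports thrombus growth in flowing blood. A smaller thrombus might therefore owe something to P2X1 inhibition, which is why such assays need the antagonist NF449, both alone and with the peptide.

You mention, though, that your Meg-01 cells do not respond to α,β-methylene ATP. That is the agonist used to test for P2X1, so they have no functional P2X1 for the peptide to inhibit. Adding NF449 would double your slides to exclude a route that is already absent.

Use matched slides from the same culture, keep the solvent concentration and shear step identical, and repeat on independent days. Calculate the fractional inhibition as the vehicle response minus the GsMTx-4 response, divided by the vehicle response. Go ahead with the two groups you planned.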